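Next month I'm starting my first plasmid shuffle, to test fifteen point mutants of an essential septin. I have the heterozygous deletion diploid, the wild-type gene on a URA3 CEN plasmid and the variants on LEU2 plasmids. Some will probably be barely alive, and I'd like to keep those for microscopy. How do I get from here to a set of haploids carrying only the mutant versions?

Make one haploid deletion strain covered by the URA3 plasmid, transform the variants into it, and then select for loss of the cover on 5-FOA.

- Transform the diploid with the URA3 plasmid, sporulate for about five days in 1% potassium acetate, and dissect 20 tetrads.
- Keep Ura+ spores that carry the deletion marker and die on 5-FOA. Confirm the deletion, mating type and leucine auxotrophy.
- Transform in each variant, plus wild-type LEU2 and empty vector controls, selecting on SC-Leu-Ura. Freeze three transformants of each.
- Grow overnight in SC-Leu, which allows loss of the cover, then spot tenfold dilutions on SC-Leu with and without 5-FOA (1 g/l, with 50 mg/l uracil).
- Incubate at 23 to 25°C for a week or more, since septin mutants are often heat sensitive. Wild type should grow and empty vector should not.
- Restreak on SC-Leu, confirm they are Ura-, and freeze immediately in 15% glycerol.

For the sickest mutants, pick typical small colonies, because rare large ones are often suppressors or recombinants that regained the wild-type sequence. Keep them on SC-Leu unless a test streak shows they tolerate YPD, since rich medium makes some cytokinesis mutants sicker, though yours may not mind it. Reshuffle from the covered stocks for each imaging session and compare independent isolates.

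If a variant won't survive 5-FOA, put the wild-type copy under GAL1 control and image after switching to glucose, allowing several generations for depletion.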